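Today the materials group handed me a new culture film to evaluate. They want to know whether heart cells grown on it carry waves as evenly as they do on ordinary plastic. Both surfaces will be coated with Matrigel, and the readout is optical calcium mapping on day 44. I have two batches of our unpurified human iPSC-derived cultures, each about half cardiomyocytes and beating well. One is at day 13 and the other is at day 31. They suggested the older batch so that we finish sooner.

What I am really measuring is how well cells reconnect on this film, so I need cells that are still good at reconnecting. Unpurified cultures can lose much of that ability near day 20. With the older batch, I might get islands on both surfaces and learn nothing about the material.

I will seed both surfaces from the younger batch on day 15 and leave them for 29 days, comfortably over the 10 needed for recovery. That means about 5 minutes in TrypLE at 37°C, followed by plating in RPMI/B27 with 10 µM Y-27632. A few wells will stay undissociated for comparison.

On day 44, I want every beat captured and no broken fronts at 60 or 100 bpm. I will also compare velocity and maximum capture rate, and check amplitude maps for connected pathways.

The evidence for the cutoff is thin and does not cover this film. To check our line, I will also seed plastic on days 14, 18 and 24 and map those sheets with the rest.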